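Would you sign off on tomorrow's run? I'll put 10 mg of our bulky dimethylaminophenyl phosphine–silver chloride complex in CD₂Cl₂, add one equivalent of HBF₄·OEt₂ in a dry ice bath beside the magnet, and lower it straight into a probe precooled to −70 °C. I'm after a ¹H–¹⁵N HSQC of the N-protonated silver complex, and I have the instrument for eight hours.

Warming in transit would be most people's objection, but working beside a precooled probe deals with it. I'm more bothered that you have chosen the acid for an anion that stays away from the metal. That is only a virtue when the complex can hold itself together. One with fast ligand exchange and an insoluble breakdown product may need the anion's help.

Your silver can escape as AgCl, freeing phosphorus to capture the proton. Triflic acid causes exactly this at your temperature. HBF₄ hasn't been tested, but it probably shares the problem, and you could spend eight hours seeking an N–H in a phosphonium salt.

Change to one equivalent of 4 M HCl in dioxane, which is 0.25 µL per µmol, added in the same bath. It keeps the silver on phosphorus, most likely by converting P–AgCl into soluble P–AgCl₂⁻ as the amine becomes ammonium. Before starting the HSQC, find the N–H near 10 ppm and inspect the proton-decoupled ³¹P spectrum. A smooth hump at −70 °C doesn't mean the silver has gone, and should split into a broad doublet between −60 and −50 °C. Anything warmer brings decomposition, so cool back down for the long acquisition.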